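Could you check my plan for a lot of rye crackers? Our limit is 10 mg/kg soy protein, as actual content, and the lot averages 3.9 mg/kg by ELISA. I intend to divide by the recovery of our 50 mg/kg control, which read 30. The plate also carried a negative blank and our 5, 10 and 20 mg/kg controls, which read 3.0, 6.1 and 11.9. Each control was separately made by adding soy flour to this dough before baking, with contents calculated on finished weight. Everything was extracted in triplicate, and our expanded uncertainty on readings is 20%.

Your plan is sound, and you can finish with the data you have.

Dividing by a concentrated control's recovery causes trouble when recovery falls towards trace levels. In baked foods, that can leave a corrected result at about half the true content, even with excellent replicates. Your other controls answer that concern: they were baked in the same dough, they bracket both the lot and the limit, and they all return the same fraction of their soy.

1. Record the recoveries as mean reading divided by true content. They are 3.0/5 = 60%, 6.1/10 = 61%, 11.9/20 = about 60% and 30/50 = 60%. Recovery is flat across this range, so one factor serves.
2. Confirm that the plate meets your ordinary acceptance criteria for standards and replicate agreement. The blank is negative, so there is no sign of background from the cracker itself.
3. Correct the lot as you intended. Its content is 3.9/0.60 = 6.5 mg/kg soy protein. This lies within the range that your controls cover, so you are not extrapolating.
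4. Allow for uncertainty. The lot reads 2.2 mg/kg below the separately prepared control at the limit. Twenty percent of each reading is about 0.8 and 1.2 mg/kg, and the gap exceeds even their sum.
5. Report about 6.5 mg/kg, stating that it is corrected for 60% recovery, and release the lot on this test. Attach the control readings so that a reviewer can see why the factor applies.

There is no need for another bake, an interpolated curve or confirmation by mass spectrometry. Interpolation would give you practically the same number. Keep the factor for this kit, recipe and bake between 5 and 50 mg/kg, and check it again if any of those change.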